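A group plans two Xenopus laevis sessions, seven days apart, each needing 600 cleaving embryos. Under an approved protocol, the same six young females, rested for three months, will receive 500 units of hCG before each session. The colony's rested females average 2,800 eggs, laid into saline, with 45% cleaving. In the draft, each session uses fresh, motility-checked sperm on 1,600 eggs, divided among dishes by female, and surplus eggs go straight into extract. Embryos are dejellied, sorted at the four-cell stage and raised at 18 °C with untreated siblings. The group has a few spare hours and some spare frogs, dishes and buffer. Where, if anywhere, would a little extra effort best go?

The figures of 2,800 eggs and 45% cleavage describe what rested females produce on average. The draft treats them as a promise of 600 embryos on each of two particular days, which requires enough eggs, a cleavage rate close to that average, and similar performance from frogs induced a week earlier.

Egg number has ample slack. Six rested females should give about 16,800, and the draft uses only 1,600, so even a large fall in the second session could be absorbed. Fresh, motility-checked sperm deals with the most obvious cause of total failure. Laying into saline is already reflected in the colony's figures, and dejellying, sorting and rearing at 18 °C are routine.

The cleavage rate has much less room. At 45%, 1,600 eggs yield 720 embryos, and the target is missed below 37.5%. Clutches commonly differ by more than that margin, so one or two poor females could use it up. Dividing dishes by female will reveal which were poor, but only once cleavage begins, by which time the surplus has become extract. The group would be short of embryos after crushing thousands of usable eggs.

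The second session leans harder on that same narrow margin, because those females will no longer be rested. They may well lay adequately, but neither the colony average nor protocol approval shows that their eggs will cleave as well. Inducing spare frogs would hedge against this, at the cost of using more animals when the likely shortage is in eggs fertilised. Doubling the number fertilised would meet the target at about 19% cleavage and require less than a fifth of the rested yield. It would not rescue a complete failure to lay, but it covers a substantial decline in both quantity and quality.

I would put the spare hours, dishes and buffer into fertilising about 3,200 eggs per session, with sperm scaled to match, before anything goes into extract. The first session then also gains a comfortable margin, and sorting can stop once 600 good embryos are in hand.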